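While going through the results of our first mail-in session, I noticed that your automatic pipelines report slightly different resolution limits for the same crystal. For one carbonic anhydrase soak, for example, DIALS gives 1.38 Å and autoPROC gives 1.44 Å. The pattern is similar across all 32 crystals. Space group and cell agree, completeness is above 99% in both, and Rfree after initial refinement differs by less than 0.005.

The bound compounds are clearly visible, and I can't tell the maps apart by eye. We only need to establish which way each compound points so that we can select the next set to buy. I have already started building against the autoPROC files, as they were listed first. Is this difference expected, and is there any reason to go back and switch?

Yes, the difference is expected, and there's no reason to switch. Carry on building against the autoPROC files.

Diffraction fades gradually, so the resolution limit depends on where the software draws the line. The pipelines integrate and scale the images slightly differently and apply different cutoff criteria, based on statistics such as CC1/2 and signal to noise. A consistent offset of around 0.06 Å is ordinary. The extra reflections are weak and add little, as your matching maps and Rfree values show, and either limit is ample for seeing which way a compound points.

If a particular orientation is ambiguous, it will probably be because a ring or amide looks much the same when flipped, which switching pipelines is unlikely to resolve. Refine both poses and compare the hydrogen bonds, B factors and difference density before buying compounds that depend on it.

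For your methods, note the pipeline version and whether you used autoPROC's isotropic or STARANISO output, and keep to the same type across the set.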